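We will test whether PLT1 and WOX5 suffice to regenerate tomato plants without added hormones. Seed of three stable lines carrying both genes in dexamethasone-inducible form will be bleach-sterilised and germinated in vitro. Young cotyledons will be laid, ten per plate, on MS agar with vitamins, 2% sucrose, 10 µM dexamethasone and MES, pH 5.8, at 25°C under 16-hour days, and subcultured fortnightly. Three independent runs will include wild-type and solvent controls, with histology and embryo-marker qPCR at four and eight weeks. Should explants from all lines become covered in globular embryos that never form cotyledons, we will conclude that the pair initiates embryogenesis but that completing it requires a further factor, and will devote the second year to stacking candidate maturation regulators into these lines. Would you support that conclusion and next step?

Globular arrest would point to a missing factor only if the culture conditions otherwise allowed embryos to finish developing. Several alternative explanations are already reasonably covered. Agreement among three lines makes an insertion effect unlikely, while histology and embryo markers should distinguish embryos from callus nodules or root primordia, a real possibility with these root stem cell regulators. Fortnightly transfer limits nutrient exhaustion and inducer decay, and MS with 2% sucrose should permit at least some cotyledon formation.

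Those transfers also keep both genes induced throughout. In a normal embryo, PLT and WOX5 activity becomes concentrated at the root pole, leaving the apex free to establish cotyledons and a shoot meristem. The induced embryos would instead experience sustained, presumably widespread activity of factors that promote root identity and oppose differentiation. The treatment that starts embryogenesis could therefore be what stops it at the globular stage, much as continued auxin exposure holds back many conventional somatic embryo cultures.

The controls cannot separate this from a missing factor. Wild-type and solvent-treated explants are not expected to make embryos, so they reveal nothing about what an embryo does once induction ends. All three lines share the same exposure and would arrest together under either explanation. Stacking maturation regulators could then consume a year trying to overcome a block imposed by the protocol, when the original pair might already suffice.

The conclusion and second-year plan should not be adopted on this design, because the risk of arrest caused by continued induction is high, although release is not certain to rescue development. The one change needed is a withdrawal series. Rinse and move explants to hormone-free medium without dexamethasone after roughly one, two and four weeks, including a transfer when globular embryos first appear, and follow them beside continuously induced siblings. Cotyledons and rooted plantlets would support sufficiency. Arrest persisting for several weeks after withdrawal would make the search for a further factor reasonable.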